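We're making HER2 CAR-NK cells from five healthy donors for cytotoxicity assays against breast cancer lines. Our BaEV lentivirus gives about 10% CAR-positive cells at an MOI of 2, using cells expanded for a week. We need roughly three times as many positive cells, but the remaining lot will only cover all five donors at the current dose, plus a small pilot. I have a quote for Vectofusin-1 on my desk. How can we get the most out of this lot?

Transduce for 24 hours in medium adjusted to 3 cP with methylcellulose. Normal medium is only about 0.8 cP, and correcting that typically multiplies transduction by five to eight for reporters and by nearer five for a CAR. Viability, expansion and killing should hold up. You can set the quote aside, because Vectofusin-1 delivers less and brings no further gain in thickened medium. A higher MOI would also give a poor return.

1. Stay with your envelope. The improvement seems to need a well-expressed receptor, which NK cells offer BaEV but not VSV-G. If your MOI comes from HEK293T cells, retitre on NK cells.
2. Prepare basal medium containing 3% methylcellulose of around 56 kDa. At 37°C, record capillary viscometer times for water and for dilutions between 0.1 and 0.8%. Multiplying each sample-to-water ratio by 0.69 gives approximate cP.
3. Interpolate log viscosity against concentration to locate 3 cP. Take the most care here, since the curve depends on your polymer and excessive thickness erodes the gain.
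4. Calculate stock as well volume × desired percentage / 3. If your curve happened to indicate 0.45%, you would use 30 µL, leaving 170 µL for everything else in a 200 µL well.
5. In a 96-well plate, combine that stock with 100,000 of your expanded cells, vector, medium and IL-2 at a final 100 U/mL.
6. Wash in warm medium 24 hours later and continue culture. There is no reason to go to 48 hours.

Spend your pilot on unthickened, 2, 3 and 5 cP conditions from matched donors, including half and quarter doses in case saturation masks the effect. Wait about nine days so that transferred CAR protein isn't counted, then record viability, percentage positive and total live CAR-positive cells, and test them on your HER2 targets. If nothing improves, examine receptor expression and the final mixture's viscosity.

The method rests on modest in vitro evidence, so recheck it in any larger vessel. Closed systems and in vivo performance are untested.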